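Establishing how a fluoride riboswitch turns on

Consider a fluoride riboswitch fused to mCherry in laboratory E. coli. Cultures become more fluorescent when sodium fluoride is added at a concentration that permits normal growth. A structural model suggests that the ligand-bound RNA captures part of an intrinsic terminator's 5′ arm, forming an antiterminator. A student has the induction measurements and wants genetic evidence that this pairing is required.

The customary design reverses many terminator pairs at once, wrongly assuming that unchanged complementarity, GC content and U-tract guarantee termination. Four reversals at the loop end can be enough to cause leakage, so the intended off mutant glows. The opposite end may tolerate more. These limits are poorly established across terminators and must be measured for each.

Locate the pairs whose 5′ bases also belong to the antiterminator. Reverse one, then two, then three and onward, in separate series from each end. Measure these switches with and without fluoride.

Most importantly, give every mutant and the wild type a companion reporter lacking the aptamer and upstream antiterminator strand. Calculate its readthrough as (F − B)/(C − B), where F is companion fluorescence, B is cellular background and C comes from a matched reporter with no terminator. Accept only mutants close to the wild-type value, which may restrict you to two or three reversals.

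An accepted mutant that remains dark in both conditions supports the model, especially when both series agree. Brightness accompanied by a leaky companion cannot refute it.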